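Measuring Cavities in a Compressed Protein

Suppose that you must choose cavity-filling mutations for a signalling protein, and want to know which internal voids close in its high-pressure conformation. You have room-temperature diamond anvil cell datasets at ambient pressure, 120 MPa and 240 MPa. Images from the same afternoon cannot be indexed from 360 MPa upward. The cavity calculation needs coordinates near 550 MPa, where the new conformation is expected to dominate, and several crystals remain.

The choice of mutations depends on first getting an ordered crystal through the transition. Extrapolating the existing models would describe only compression of the starting conformer. Repeating the ramp and waiting at 550 MPa is also unreliable. The lattice is thought to switch slowly and cooperatively, so prompt compression leaves a mixture of shapes that no longer diffracts.

Take a fresh crystal, stabilized in its pressure medium, to about 240 MPa, two-thirds of the failure pressure. Confirm that cell volume is still falling linearly, and leave it there for 12–16 hours, even if the reflections weaken. The next day, verify the pressure, raise it to 550 MPa and collect when pressure and cell dimensions are steady. This pause can double the usable pressure range.

Before calculating cavities, look for a break in the volume–pressure curve, and obtain your ambient reference in the same medium. The holding conditions rest on little evidence, so vary the pressure or extend the time with another crystal if necessary. Waiting is unlikely to rescue a protein that unfolds.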